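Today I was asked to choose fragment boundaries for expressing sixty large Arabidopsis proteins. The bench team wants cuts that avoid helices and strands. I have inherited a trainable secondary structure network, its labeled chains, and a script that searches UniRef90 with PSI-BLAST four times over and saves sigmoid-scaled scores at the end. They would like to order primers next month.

My boundaries depend on the residue labels, and those depend on whose sequences enter the profile. Four rounds will pull in distant cousins whose helices may end elsewhere. That probably weakens the description of my proteins, and could cost around two points of accuracy. The script is discarding the early profiles I most want.

I'll search the uncut sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, export through `-out_ascii_pssm`, and permit thousands of hits. I need the last-round flag or the output lags by one round. After checking that both profiles exist, and copying the first for searches that converge early, I'll retrain with the two 20-column log-odds blocks beside the one-hot encoding. I'll remove the sigmoid too, though I expect little from that.

This doesn't work out for everyone, so I'll compare the stack, each single round and the inherited input on validation chains, with several seeds and chain-level bootstrapping. After one final test on chains below 25% identity to everything used in development, I'll place cuts in confidently predicted coil between likely domains.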